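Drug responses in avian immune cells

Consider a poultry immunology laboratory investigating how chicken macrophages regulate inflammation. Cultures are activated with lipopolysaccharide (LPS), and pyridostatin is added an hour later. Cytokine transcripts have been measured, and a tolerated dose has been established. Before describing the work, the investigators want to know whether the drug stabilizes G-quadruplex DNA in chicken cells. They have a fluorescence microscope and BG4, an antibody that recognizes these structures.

This question is best answered in resting cultures. Earlier or simultaneous LPS exposure can prevent pyridostatin from brightening BG4 staining, so reproducing the activation protocol risks a false negative, even when cytokines are suppressed.

Omit LPS and apply drug or vehicle at the established dose and duration. Calculate mean nuclear intensity with drug divided by mean nuclear intensity with vehicle. Values above one across three independent experiments support stabilization, although they do not explain any cytokine effect. Because the interference is known from one mouse line, pilot both treatments with and without LPS in chicken cells.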